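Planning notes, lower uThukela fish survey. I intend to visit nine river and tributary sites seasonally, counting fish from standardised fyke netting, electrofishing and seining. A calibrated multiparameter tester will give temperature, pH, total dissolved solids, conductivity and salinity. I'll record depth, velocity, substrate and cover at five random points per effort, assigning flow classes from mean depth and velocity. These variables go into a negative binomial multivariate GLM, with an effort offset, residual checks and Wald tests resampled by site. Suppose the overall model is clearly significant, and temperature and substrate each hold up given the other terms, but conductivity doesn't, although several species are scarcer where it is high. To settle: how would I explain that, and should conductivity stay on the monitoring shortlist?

The obvious reading is that conductivity adds nothing once temperature and substrate are known, and that the scarce species are responding to warmer water or different beds at high-conductivity sites.

However, the tester calculates total dissolved solids and salinity from its conductivity reading, so I have entered essentially one measurement three times. Each conditional test asks what conductivity adds once its two near-copies are included, and the answer will be almost nothing even if dissolved salts matter greatly. Standard errors inflate while the overall model stays significant. Resampling by site cannot repair that, and temperature and substrate can still hold up because they carry separate information.

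I will drop dissolved solids and salinity, refit with conductivity alone representing the three, and check its variance inflation against the remaining terms. With nine sites, it may still be hard to separate from position along the river.

The non-significant result is expected from this redundancy and is no evidence of ecological irrelevance. Conductivity stays on the shortlist, with its independent effect to be judged from the refit.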